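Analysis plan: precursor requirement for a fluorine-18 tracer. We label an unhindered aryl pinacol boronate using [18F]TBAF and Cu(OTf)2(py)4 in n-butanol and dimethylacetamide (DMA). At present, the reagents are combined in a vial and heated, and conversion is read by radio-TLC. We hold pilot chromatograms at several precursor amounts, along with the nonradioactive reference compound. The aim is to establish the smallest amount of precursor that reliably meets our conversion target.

We will settle the order of addition before estimating the precursor requirement. Stirring fluoride with copper before the boronate enters can roughly double conversion at low loading. The pilot runs lacked this step and may overstate the requirement, so they will not be used to set it.

Each reaction will be run as follows.

1. Dissolve 7 µmol of boronate (mg = µmol × molecular weight / 1000) in 300 µL DMA. Separately dissolve equimolar copper complex, about 4.9 mg, in 100 µL DMA.
2. Dry the fluoride with 0.75 µmol tetrabutylammonium bicarbonate and redissolve it in 200 µL n-butanol.
3. Add the copper solution alone and stir for 5 minutes at room temperature.
4. Introduce the boronate and stir at 110 °C for 10 minutes.
5. Cool, quench with 1 mL water, and record product activity as a fraction of total activity on the TLC lane.

The primary analysis will compare replicates of this sequence with replicates in which everything is combined at once, reporting the mean and spread for each. This check is needed because support for the pre-stir is narrow and its duration has not been optimized.

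If the benefit holds, we will retain the pre-stir and reduce boronate and copper together, selecting the lowest loading that stays above target. The n-butanol:DMA ratio will remain near 1:2 by volume, since conversion drops when alcohol is scarce. We will then select the heating time t, in minutes, that maximizes conversion × 2^(−t/109.7).

Identity will be established by HPLC co-injection. An authentic standard of the protodeboronated arene will be used to verify separation, because that byproduct may elute near the tracer and bind its target. Conclusions will apply only to this substrate and fluoride source, and we do not expect the step to overcome steric hindrance in related precursors.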